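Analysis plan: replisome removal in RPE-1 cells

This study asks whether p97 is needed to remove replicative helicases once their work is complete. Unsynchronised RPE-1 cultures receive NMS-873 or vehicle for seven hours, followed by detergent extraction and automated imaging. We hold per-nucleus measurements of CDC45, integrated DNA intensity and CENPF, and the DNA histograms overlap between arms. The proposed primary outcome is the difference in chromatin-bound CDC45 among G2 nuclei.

**Prerequisite.** We will establish progression before interpreting this outcome. Inhibiting p97 appears to stall all phases together, which would preserve the histogram while leaving CDC45 on unfinished forks.

**Samples.** Sister cultures will receive 10 µM EdU for 25 minutes, followed by washout and only then treatment. We will fix them at zero, 3.5 and seven hours, and when piloted controls complete replication.

**Calculation.** For undivided EdU-positive nuclei, position equals (mean DNA intensity − G1 peak)/(G2 peak − G1 peak). We will compare its gain from baseline between arms, alongside the labelled fractions reaching 4N or returning to G1. A run is valid only if the vehicle cohort advances.

**Supporting checks.** Separate wells will receive an endpoint EdU pulse to measure synthesis. We will review G2 gates because p97 inhibition dims CENPF.

**Decision.** With normal advance and synthesis, excess G2 CDC45 will count as support for failed unloading. With a lag, we will report a possible mixture of stalled and terminated replisomes, regardless of DNA matching, and seek confirmation through LRR1 depletion.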